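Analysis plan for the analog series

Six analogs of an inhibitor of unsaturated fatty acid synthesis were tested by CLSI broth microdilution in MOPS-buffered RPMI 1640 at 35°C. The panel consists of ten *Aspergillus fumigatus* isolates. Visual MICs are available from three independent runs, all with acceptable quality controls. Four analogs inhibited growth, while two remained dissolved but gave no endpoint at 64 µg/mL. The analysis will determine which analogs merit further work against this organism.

Every isolate on the panel is *A. fumigatus*, which determines how the negative results should be read. Inactivity of this compound class in air would be inconclusive for *Cryptococcus neoformans*, whose susceptibility to membrane-directed agents can rise at the 5% CO2 found in tissue. That concern does not carry over to *A. fumigatus*, for which the available evidence, though limited, indicates no such dependence. The standard MICs will therefore be analyzed as recorded, without a second incubation atmosphere.

For each analog and isolate, we will take the median of the three runs. Each active analog will be summarized by its range and geometric mean across isolates, calculated as 2 raised to the mean log2 MIC. Off-scale readings will be reported as greater than 64 µg/mL, and any analog with such readings will be summarized by its median instead. A single twofold difference will be treated as ordinary assay variation.

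The four active analogs will be ranked by potency for follow-up. The other two will be deprioritized for this species.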